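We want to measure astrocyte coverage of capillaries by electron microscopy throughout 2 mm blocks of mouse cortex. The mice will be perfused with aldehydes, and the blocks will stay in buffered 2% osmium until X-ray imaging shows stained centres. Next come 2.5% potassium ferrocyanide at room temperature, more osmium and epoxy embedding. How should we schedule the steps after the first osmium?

Most people would worry about osmium reaching the middle, but your X-ray check covers that. Look instead at the next bath, which must travel inward while acting on a deposit already in place. If such a bath can remove the deposit, the outside loses it while the inside is still waiting.

Ferrocyanide can do this to osmium, leaving a pale rim and pale zones around vessels, just where you need to see thin astrocyte processes. You could underestimate coverage there. Very long baths can even disintegrate tissue, whereas 90 minutes can leave the core with weak contrast.

Labs differ on the safe duration, although 17–22 hours followed by more osmium can work well at your size. Follow a validated protocol in full if one fits. Otherwise, give spare blocks 90 minutes or 6, 12, 18 or 24 hours, keeping later steps identical. Compare edge and core by electron microscopy, and take the shortest time that shows clear membranes around capillaries in both.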